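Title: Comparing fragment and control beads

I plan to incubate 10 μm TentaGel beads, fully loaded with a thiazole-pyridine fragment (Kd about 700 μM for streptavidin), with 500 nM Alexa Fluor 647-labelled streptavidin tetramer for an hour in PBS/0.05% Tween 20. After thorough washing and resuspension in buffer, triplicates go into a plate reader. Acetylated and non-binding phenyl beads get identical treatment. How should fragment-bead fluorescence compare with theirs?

The fragment beads should be clearly brighter than both controls, with the acetylated and phenyl beads close together near background.

A Kd of 700 μM does raise the question of whether the protein would fall off between washing and reading. A single contact that weak would last well under a second, and 500 nM protein would occupy less than 0.1% of isolated sites. However, fully loaded TentaGel carries ligand at a local concentration of roughly tens of millimolar, far above that Kd, on flexible PEG chains. Each streptavidin tetramer can therefore hold two or more fragments at once. When one lets go, another keeps the protein in place while the empty site refills, and even a fully released tetramer is likely to be recaptured before it leaves the bead. The signal should survive washing and ordinary delays before reading.

Neither control offers those specific contacts, and Tween 20 limits nonspecific sticking, so they should show mainly the resin's own fluorescence, which is low in the far red.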